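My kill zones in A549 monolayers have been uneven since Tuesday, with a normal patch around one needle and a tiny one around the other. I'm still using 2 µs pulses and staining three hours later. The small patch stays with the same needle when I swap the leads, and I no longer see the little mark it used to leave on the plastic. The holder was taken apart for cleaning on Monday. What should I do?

Reseat the needle with the small patch, because it's almost certainly sitting too high after Monday's reassembly. The missing mark suggests it no longer touches the plastic, and even a fraction of a millimetre of clearance weakens the field at the cells beneath it. Staying with the same needle when you swap leads also rules out a polarity effect.

With the pulser off, discharged and disconnected, put the holder in its usual position on a spare plate of the same type. Loosen both needle clamps, let the tips settle onto the well floor and retighten gently, watching that neither lifts. If one won't reach, look for a bent needle, a reversed spacer, a misplaced washer or debris tilting the holder. Check that the needles are still parallel.

To confirm contact, ink the tips and lower them into a dry well. You should get two similar dots, which also let you check the spacing under the microscope. Aim for a light touch, since pressing harder bows the needles and scrapes off cells. Clean off the ink with ethanol, then pulse three wells with your usual settings and medium volume, include an unpulsed well with the needles lowered, and stain at three hours. The patches should match each other and your images from before Monday.

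If both tips touch and the patch is still small, inspect that tip for damage, cleaning residue or any insulation that has slipped down. Swap the needles between clamps to settle it. If the fault follows the needle, replace the pair, and if it stays with the position, that clamp or guide needs attention.

Leave the runs since Tuesday out of any area or threshold analysis, including the normal-looking patches, because raising one needle changes the field around both. Once it's working, make setting the tips on a spare plate and checking for two dots part of every reassembly.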